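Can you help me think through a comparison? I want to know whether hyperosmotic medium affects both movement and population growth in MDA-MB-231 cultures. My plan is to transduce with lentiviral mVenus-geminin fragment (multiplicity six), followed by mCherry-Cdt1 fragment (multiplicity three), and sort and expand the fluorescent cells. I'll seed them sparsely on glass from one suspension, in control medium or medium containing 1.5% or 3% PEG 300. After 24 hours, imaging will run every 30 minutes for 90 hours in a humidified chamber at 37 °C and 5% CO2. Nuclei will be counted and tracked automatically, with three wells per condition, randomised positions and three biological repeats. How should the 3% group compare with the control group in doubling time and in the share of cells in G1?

Your groups share one sorted suspension, so reporter load and selection should largely cancel. The main deliberate difference is substantial: 3% PEG 300 is 100 mM, adding roughly 100–150 mOsm/kg, enough to slow growth and delay entry into S phase.

One error that may not cancel is nuclear detection. Both reporters are dim just after mitosis, so the faster-dividing group will have more briefly invisible cells. That gap lasts only a few hours, however, and would shift counts by roughly ten percent. A steady missed fraction leaves the doubling time unchanged, and it is unlikely to create a large G1 difference.

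Crowding also differs, because controls fill the glass first and may then accumulate in G1. Sparse seeding should keep this small until late in the recording.

You should see a longer doubling time and a larger G1 share in the 3% group. As rough estimates, expect about 25–35 hours in controls and perhaps double that or more in PEG, with the mCherry-only share rising from around 40–50% to 60–80%. The 1.5% group should fall between them. Compare over the window when controls are still growing exponentially, and describe red-only cells as G0/G1, since the reporters do not separate those states.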